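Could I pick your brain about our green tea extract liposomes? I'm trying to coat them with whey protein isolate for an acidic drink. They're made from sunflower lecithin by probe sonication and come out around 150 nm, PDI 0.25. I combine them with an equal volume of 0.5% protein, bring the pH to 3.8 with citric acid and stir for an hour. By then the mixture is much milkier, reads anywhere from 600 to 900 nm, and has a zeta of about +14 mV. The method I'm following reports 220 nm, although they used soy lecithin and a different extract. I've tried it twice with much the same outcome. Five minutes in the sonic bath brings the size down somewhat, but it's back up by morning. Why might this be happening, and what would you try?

I suspect the order of acidification. Mixing first takes the whey protein through its isoelectric region, around pH 5, with the liposomes present. There it aggregates and, as it turns positive, bridges the negatively charged vesicles. At +14 mV there is too little repulsion to keep them apart, which explains why they regroup after sonication.

I would hydrate the protein overnight in the fridge, adjust it to pH 3.2 to 3.5, and remove insoluble material at 10,000 × g for 15 minutes. Bring the liposomes to the same pH separately, check that their size holds, and add them to the briskly stirred protein. Compare adding them within a few seconds against dripping, which may let vesicles that are already coated bind the bare ones arriving later. Stir for 30 minutes, then ease the pH up to 3.8 if the drink requires it. Use hydrochloric or phosphoric acid initially, because citrate can reduce the protein's effective charge.

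You may also have too little protein, since lecithins differ in charged lipid content and the published ratio may not transfer. Try 0.5, 1 and 2% protein stocks against your usual liposomes and a fourfold dilution. Choose the lowest ratio at which size and zeta level off, ideally below 250 nm and around +25 mV or higher, with no growth overnight.

The third possibility is the extract, as tea catechins bind whey proteins and can form haze. Alongside that screen, run your original procedure on protein alone, protein with empty liposomes, and protein with extract but no lipid. Cloudy protein alone points to isoelectric aggregation, and clumping with empty liposomes points to bridging. If the extract adds haze, lower the loading or remove free extract by dialysis or ultrafiltration before coating.

Should the particles still clump, add them to high-methoxyl pectin, starting around 0.1 to 0.3% final, to form a protective outer layer. They will be larger and negatively charged, but often more stable. Test your best candidate in the actual drink, including any heat treatment, because its citrate and minerals can undo a coating that looks fine in water.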